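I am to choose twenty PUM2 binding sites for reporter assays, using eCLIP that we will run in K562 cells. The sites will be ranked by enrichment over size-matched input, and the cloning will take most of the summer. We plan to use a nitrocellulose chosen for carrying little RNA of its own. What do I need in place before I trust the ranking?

First I'll run immunoprecipitates from equal numbers of crosslinked and non-crosslinked cells side by side on that nitrocellulose. I'll ligate pCp-biotin in place of the RNA adapter, develop by chemiluminescence, and divide the no-UV signal by the crosslinked signal within the region I'll cut.

I can't count on a blank control. In K562 eCLIP, some membranes show about a tenth as much signal without UV, and one with little contaminating RNA can show more than another product.

What does that mean for my twenty sites? Usually very little, since fold-enrichments over input agree well between membranes with more and less background. The list of significant peaks usually holds too, although for an occasional protein it replicates less well.

I'll take about a fifth as my prompt for extra work, knowing it isn't a validated limit. Above that, I'll also make libraries on a lower-background product and check that enrichments and peaks match about as well as same-membrane replicates do. With a faint control beside a clear smear, I'll rank the sites as planned and start cloning.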